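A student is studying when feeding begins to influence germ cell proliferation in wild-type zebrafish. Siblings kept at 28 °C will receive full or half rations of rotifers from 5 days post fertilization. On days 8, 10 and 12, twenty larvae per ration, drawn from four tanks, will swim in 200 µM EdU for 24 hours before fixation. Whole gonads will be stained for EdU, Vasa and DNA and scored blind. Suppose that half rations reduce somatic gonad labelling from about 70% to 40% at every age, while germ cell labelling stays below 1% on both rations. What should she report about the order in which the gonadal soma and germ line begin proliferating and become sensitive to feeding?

The scored quantity is EdU in nuclei, and reading it as proliferation assumes that each cell type takes up the analogue and phosphorylates it when replicating. For the soma this is evidently satisfied. A fall from 70% to 40%, scored blind across replicate tanks, is good evidence of sensitivity to ration. It is already present in the first window, however, so neither somatic onset has been observed.

Several explanations for the blank germ cells can be set aside. Labelled neighbours show that EdU reaches the gonad and that the detection chemistry penetrates it. A 24-hour exposure should catch an appreciable fraction of even slowly cycling cells. General toxicity is hard to reconcile with such extensive somatic labelling, and twenty larvae per group should supply enough germ cells to notice substantial incorporation.

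What the soma cannot certify is the germ cells' own nucleoside handling. Cells with little transporter or thymidine kinase activity, or a large supply of newly made thymidine nucleotides, can replicate while barely labelling. No germ cell population here has been shown to label under this protocol. That matters because these ages overlap the period when zebrafish germ cell numbers can begin to expand, making near-total silence in fully fed larvae somewhat suspicious. Values at the floor on both rations also cannot reveal a feeding effect.

Her whole-gonad preparations already contain an independent measure. Below 1% labelling per day predicts essentially constant germ cell numbers over the four days sampled, so a clear rise in Vasa-positive cells would contradict quiescence.

She should report that the soma is proliferating and ration-sensitive by days 8 to 9, that germ cells incorporated almost no EdU, and that neither order is established. Poor germ cell labelling despite division is unproven, and results on it differ between labs, but I think it too plausible to claim that the soma goes first. Her one addition should be counting Vasa-positive cells per gonad, by age and ration, in the existing specimens.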